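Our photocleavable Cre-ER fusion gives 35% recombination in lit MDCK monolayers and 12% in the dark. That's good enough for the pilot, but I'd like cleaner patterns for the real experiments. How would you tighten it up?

I'd lower the expression first, since dark recombination usually comes from having more fusion than Hsp90 can hold in the cytoplasm, plus a little spontaneous cleavage. Sort for dim, reporter-negative cells, then screen about a dozen clones for the best lit-to-dark ratio. This also removes cells that have already switched, which otherwise accumulate with every passage. Freeze the best clones early.

Shorten the time Cre is around, too. If it's dox-inducible, titrate from 1 to 200 ng/mL, favouring the low end, induce for only 12 to 24 hours, then wash out and illuminate promptly. Use tetracycline-free serum, keep plates in foil and handle them under red or amber light. With wild-type ER, use phenol red-free medium and charcoal-stripped serum, although these matter much less with ERT2.

To see where the 12% arises, measure reporter at seeding and compare it five days later with a plate that stays wrapped and one that's handled normally. Positives at seeding are inherited, a rise in foil is construct leak, and any extra with handling is stray light.

If leak persists with a single ER domain, move to inducible Cre-PhoCl-ERT2-ERT2, using full-length Cre and about seven glycine-serine residues between the ERT2s. The second anchor improves retention, and one cleavage removes both. Expect some background to remain, and check the gain in your MDCK cells. Putting PhoCl and ERT2 on both ends needs two cleavages and can lose the light response altogether.

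Lower expression may cost some lit signal, which two or three spaced exposures can help recover. For sharp borders, illuminate fully confluent monolayers and image as soon as the reporter shows, because MDCK cells keep moving.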